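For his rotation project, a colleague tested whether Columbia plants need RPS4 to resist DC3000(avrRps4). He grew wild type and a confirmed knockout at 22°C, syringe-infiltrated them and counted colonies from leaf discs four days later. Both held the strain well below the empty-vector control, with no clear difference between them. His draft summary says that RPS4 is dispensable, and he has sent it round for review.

The claim holds only for 22°C. Please repeat with plants grown and infected at 24°C, verified at leaf height. Columbia has a backup, partly dependent on SNC1, that can fail with less warming than RPS4 does, so your resistant knockout may become fully susceptible while wild type holds. Compare the gap in mean log10 counts between vector and effector strains for each genotype. A gap that closes only in the knockout reveals RPS4's contribution. Evidence across laboratories is inconsistent, so keep a 22°C set to test the shift here.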